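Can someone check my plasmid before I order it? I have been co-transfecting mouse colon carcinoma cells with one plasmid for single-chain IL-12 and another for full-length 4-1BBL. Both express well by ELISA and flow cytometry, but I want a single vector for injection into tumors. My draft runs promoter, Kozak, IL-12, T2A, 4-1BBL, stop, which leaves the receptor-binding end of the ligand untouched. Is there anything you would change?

What stands out is that 4-1BBL, a type II membrane protein, sits behind a secreted protein in the same reading frame. Swap them. In your order, the ligand can almost vanish from the surface while IL-12 secretion looks normal. That matters far more than the twenty or so residues T2A leaves on the ligand's C-terminus when it goes first.

The cause is unknown. The upstream signal peptide may commit the ribosome to the translocon, disturbing insertion of a ligand whose N-terminus must stay in the cytosol.

Here is how I would build and check it:

1. Put full-length 4-1BBL directly after the Kozak sequence. Keep its signal anchor, add no signal peptide, and delete its stop codon.
2. Add T2A in frame.
3. Finish with single-chain IL-12 and the stop codon. Retain the p40 signal peptide and leave out that of p35.
4. Transfect it alongside your two-plasmid mix at equal total DNA mass. If you later change either protein, build both orders.
5. At about 48 hours, stain intact cells for flow cytometry and run an ELISA on the supernatant. Reject any construct that loses either product.
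6. Test activity in a splenocyte co-culture. If IFNγ is low, immunoblot for uncleaved protein.

Even with good expression, the response in co-culture may be severalfold weaker than with two plasmids, possibly because of the remnant. That need not mean worse performance in animals, so do not abandon the vector on that result alone, although equivalence in vivo is unproven.

Ligand-first is the supported order for your pair, but the evidence is narrow, so confirm surface staining in your own cell line. Whether a furin site would rescue your original order is untested.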